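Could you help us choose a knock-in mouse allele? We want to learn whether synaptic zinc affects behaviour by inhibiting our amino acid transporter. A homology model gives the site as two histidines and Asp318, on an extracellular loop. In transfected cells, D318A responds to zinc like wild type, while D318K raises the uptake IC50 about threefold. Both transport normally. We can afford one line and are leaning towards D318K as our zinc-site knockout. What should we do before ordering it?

The usual approach is to pick whichever substitution shifts the curve, but lysine can alter inhibition from a position that never touches zinc. Your silent alanine shows that the Asp318 side chain is unnecessary for inhibition and puts the modelled contact in doubt. A D318K mouse would probably remain zinc-sensitive, so normal behaviour would tell you little.

Hold the order and settle the site first.

1. Mutate each histidine, and other nearby candidates, to alanine. Keep only mutants with near-normal surface expression and transport.
2. Titrate zinc from submicromolar to millimolar levels beside wild type. A mutant lacking an essential ligand will reveal the low-affinity background.
3. Compare one-component and two-component fits, recording both the high-affinity IC50 and the fraction inhibited through that site.
4. Seek a zinc-bound structure and measure each candidate's distance to the metal.

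Choose an allele that removes high-affinity inhibition while sparing transport. Evidence on interpreting these mutants is mixed, and some sites tolerate losing a ligand, so use the structural check before ruling Asp318 out.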